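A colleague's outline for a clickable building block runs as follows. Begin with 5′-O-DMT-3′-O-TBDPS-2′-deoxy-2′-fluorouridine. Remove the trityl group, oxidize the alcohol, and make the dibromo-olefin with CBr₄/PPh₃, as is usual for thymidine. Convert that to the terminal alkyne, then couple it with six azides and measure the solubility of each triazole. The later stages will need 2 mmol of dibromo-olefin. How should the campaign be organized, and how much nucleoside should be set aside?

The triazoles all depend on the dibromo-olefin, and this outline will supply hardly any. Unlike thymidine, 2′-deoxy-2′-fluorouridine with an unprotected base gives extremely low yields in this oxidation and olefination, along with a highly polar compound. A side reaction involving the uracil is the probable cause. Neither heating nor waiting converts the polar material, so forcing the reaction only wastes the stock.

The essential change is to benzoylate N3 before uncovering the 5′-hydroxyl. Adopt the rest of the working route too, since the benzoyl is the likely source of its advantage but other conditions may contribute.

1. Stir the DMT, TBDPS nucleoside with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Isolate the N3-benzoyl compound.
2. Remove the DMT with 3% trichloroacetic acid in dichloromethane containing triethylsilane (3.1 equivalents) for one hour, and isolate the alcohol.
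3. Heat the alcohol with IBX (2.5–2.6 equivalents) in acetonitrile at 85 °C for two hours, behind a shield.
4. Cool and filter, then dry the crude aldehyde by co-evaporation with anhydrous acetonitrile.
5. Premix CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dry dichloromethane at 0 °C for 30 minutes.
6. Add the aldehyde dropwise at 0 °C, stir for two hours at room temperature, and purify the olefin.

Oxidation and olefination together should deliver about 50–55%, and the four reactions about 35%. The requirement is therefore 2 mmol divided by 0.35, or about 5.7 mmol, before any safety margin.

The intermediate will now carry an N3-benzoyl group. Try the alkyne-forming step on a small portion, see whether the benzoyl survives, and schedule its removal before the solubility measurements.

Set aside about 7 mmol of nucleoside, and rewrite the outline with benzoylation as its first reaction.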